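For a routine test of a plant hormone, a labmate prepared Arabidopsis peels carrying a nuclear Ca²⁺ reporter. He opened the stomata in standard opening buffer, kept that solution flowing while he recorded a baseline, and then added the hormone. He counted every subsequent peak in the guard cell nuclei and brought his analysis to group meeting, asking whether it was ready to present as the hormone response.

He should repeat the recording with CaCl₂ omitted from both the baseline and hormone solutions, reserving complete buffer for opening. The standard recipe's 20 µM CaCl₂ can generate nuclear peaks unaided, and its 50 mM KCl does not prevent them. His count may therefore include buffer-driven events that are hard to distinguish from hormone responses. Only one laboratory's work supports this precaution, so he should watch vehicle-treated peels in each buffer for the entire recording time. Without added calcium, wild-type nuclei should stay quiet yet still respond to a known stimulus.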